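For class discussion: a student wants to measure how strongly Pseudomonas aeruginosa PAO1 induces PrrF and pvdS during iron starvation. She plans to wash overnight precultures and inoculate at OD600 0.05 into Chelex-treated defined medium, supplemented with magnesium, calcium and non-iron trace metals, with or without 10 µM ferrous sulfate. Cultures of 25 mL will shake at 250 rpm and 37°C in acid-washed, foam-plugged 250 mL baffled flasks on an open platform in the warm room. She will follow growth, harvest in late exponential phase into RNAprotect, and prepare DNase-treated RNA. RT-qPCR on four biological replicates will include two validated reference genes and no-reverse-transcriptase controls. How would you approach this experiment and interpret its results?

Both PrrF and pvdS are repressed by iron-bound Fur, so the measured induction depends on one culture being starved and the other remaining replete. Contaminating iron could narrow that contrast, but washed cells, Chelex treatment and acid-washed flasks address the main sources, and several doublings should dilute stored iron. Restoring the other metals prevents a general metal deficiency from being mistaken for iron starvation.

Ferrous iron will oxidize in shaken medium, which might seem to threaten the replete condition. However, PAO1 readily acquires ferric iron, and 10 µM should ordinarily sustain repression through exponential growth. Oxygen shortage could alter pvdS expression, but baffled flasks filled to a tenth of their volume and shaken at 250 rpm provide good aeration. Evaporation through foam plugs would matter over days, but should be small over these hours and similar in both conditions. Following growth allows each culture to be harvested in its own late exponential phase.

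One loss that the reference genes would not reveal is poor recovery of PrrF, which is only roughly 110 nucleotides long and binds some purification columns inefficiently. Yet the comparison is of the same RNA between identically processed samples, so a proportional loss should largely cancel. PrrF1 and PrrF2 are nearly identical and will probably be measured together, which suits the question.

Both targets are expected to rise without added iron, alongside reduced growth and probably visible pyoverdine. The ratios will describe steady-state RNA abundance in this medium at this growth phase. Because repressed levels may be very low, a large ratio will be less certain in size than in direction, and a larger ratio for one target would not imply a stronger promoter.

None of these risks appears likely to overturn the comparison, and the student can go ahead as planned with reasonably high confidence.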